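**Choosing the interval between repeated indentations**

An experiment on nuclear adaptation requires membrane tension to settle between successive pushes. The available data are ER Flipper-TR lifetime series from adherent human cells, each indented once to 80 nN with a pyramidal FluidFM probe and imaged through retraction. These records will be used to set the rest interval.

Such records arise from two mechanical events, entry and exit. A departing pyramid apparently stresses the cell anew, driving ER and envelope lifetimes past their indented levels. An interval calculated from passive decay ignores this.

Calculate each cell's first post-exit lifetime minus its final contact lifetime, and compare with untouched and continuously held controls. Because evidence is sparse, time the return to baseline directly and rest cells at least that long. Preferably, switch to sharpened cylinders and time it again. They avoid the rise, and their more local loading exposes cytoskeletal drug effects that pyramids can conceal.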